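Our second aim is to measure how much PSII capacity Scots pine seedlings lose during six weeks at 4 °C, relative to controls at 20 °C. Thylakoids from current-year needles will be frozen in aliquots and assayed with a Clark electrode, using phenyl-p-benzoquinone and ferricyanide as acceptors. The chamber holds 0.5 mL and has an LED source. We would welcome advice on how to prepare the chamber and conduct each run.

From the internal reviewer: One instrument reading has to stand for one reaction here, in a preparation that carries out many. If a second reaction removes what the first makes, and the treatment affects both, the treatment's effect will be assigned entirely to the reaction you had in mind. A blank helps only if the second reaction runs during the blank.

In pine, the second reaction is a light-driven oxygen uptake, apparently near photosystem I. It is stronger in early spring than in summer, so your chilling may strengthen it too; it persists with your acceptors, and a dark baseline cannot capture it. In aerated buffer, both groups would read low, and the chilled seedlings could seem to have no working PSII.

Since uptake needs oxygen, I suggest withholding it. Write in that the buffer, with 250 µM phenyl-p-benzoquinone and 500 µM ferricyanide, will be bubbled with nitrogen to a zero signal. Thylakoids, at 50 µg of chlorophyll, then go in under darkness. They bring oxygen with them, so bubbling must continue until zero returns, roughly 8–10 seconds later. Stop the gas, seal without bubbles and light the chamber at once for a minute. Fit the early straight portion, before evolved oxygen revives uptake, and use the same routine for both groups.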